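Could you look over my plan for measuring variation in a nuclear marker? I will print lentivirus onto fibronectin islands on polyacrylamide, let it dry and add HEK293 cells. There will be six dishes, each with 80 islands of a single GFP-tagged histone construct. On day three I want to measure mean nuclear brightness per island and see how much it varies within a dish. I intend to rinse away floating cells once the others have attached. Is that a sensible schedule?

Each brightness value comes from cells that settle on an island, take up vector and express it over the following days. When adjacent islands carry different constructs, that value can include cells expressing the wrong one. With HEK293 cells on this kind of dried lentiviral array, rinsing before seeding or after attachment makes such mixing more common.

Your dishes each hold only one construct. Whether a rinse moves vector, cells or both, there is no second construct for an island to acquire, so the usual wash is appropriate.

1. Seed all six dishes from the same well-mixed suspension.
2. Confirm under the microscope that cells have attached.
3. Rinse gently with warm medium, using the same volume and timing for every dish.
4. Add fresh medium and incubate until day three.
5. Image with fixed exposure settings, subtract background and calculate mean nuclear brightness for each island.
6. For each dish, divide the standard deviation of the island means by their average to express the variation.

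Keep the rinse and run the experiment as planned.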